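A fragile drug milled with a carrier can lose its melting peak, just as it would on forming the intended complex. Diffraction and infrared tests look encouraging too. Yet much of the drug may be gone, probably through heat and shear, and none of these tests measures how much remains intact.

Likewise, two antibody-based maps of a protein's binding sites on DNA can omit the same occupied sites, possibly because other machinery blocks access. Genes under direct control are then called indirect targets. In each case, the methods agree because they overlook the same thing.

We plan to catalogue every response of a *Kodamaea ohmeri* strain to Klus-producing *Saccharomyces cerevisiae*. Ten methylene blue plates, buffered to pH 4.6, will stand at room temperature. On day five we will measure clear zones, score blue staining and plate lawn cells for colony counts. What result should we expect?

The catalogue aims at every response but samples just one kind, and adding tests of that kind leaves the omissions unchanged. Like the powder tests, all three readouts leave a question unasked, namely whether surviving cells have changed. Such cells correspond to the unmapped binding sites. Expect three negatives, which could wrongly suggest indifference.

In the one strain for which there is evidence, longer incubation brings a white, raised halo enriched in elongated cells, with viability essentially intact. Suspect the same here. Keep the plates and inspect them every two days, taking two weeks as a provisional endpoint. Spot a toxin-cured derivative beside the producer, then use a counting chamber to compare elongation around both and in distant lawn. A toxin-dependent halo should appear around the producer alone.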